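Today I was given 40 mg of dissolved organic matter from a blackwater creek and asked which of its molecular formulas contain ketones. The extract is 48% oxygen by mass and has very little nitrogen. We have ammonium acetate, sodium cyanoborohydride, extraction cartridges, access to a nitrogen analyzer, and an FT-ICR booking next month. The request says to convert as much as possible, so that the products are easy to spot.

My instinct is to flood it with reagent, but amination of this sort of material can decline past an optimum. A fivefold overdose may label almost as poorly as a fivefold underdose, and I couldn't tell which I had from one spectrum.

A 2 mg portion holds 2 × 0.48 ÷ 16 = 0.06 mmol of oxygen. My central dose is therefore 46 mg of ammonium acetate (10 equivalents), followed half an hour later by 7.5 mg of cyanoborohydride (2 equivalents), in 1 mL of dry methanol under argon. That optimum rests on thin evidence, so I'll bracket it fivefold each way and include replicate untreated vials.

After 48 hours I'll evaporate, take the residue to pH 2 under the hood to contain hydrogen cyanide, and extract. The winning dose must lead in both extracted nitrogen and nitrogen-containing intensity. I'll then look for 1.0316 Da steps above control levels and report a lower bound.

A week's stirring would convert more, but it would sacrifice carbon and probably reveal only modestly more ions.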